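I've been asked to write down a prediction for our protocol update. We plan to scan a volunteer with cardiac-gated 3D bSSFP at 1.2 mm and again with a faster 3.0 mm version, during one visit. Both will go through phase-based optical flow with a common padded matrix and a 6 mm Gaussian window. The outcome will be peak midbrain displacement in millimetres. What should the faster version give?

My instinct says a little less, because big voxels average things. But that assumes that each voxel holds a displacement to be averaged. These hold intensities, from which displacement is worked out as a ratio of temporal to spatial phase change. Blurring needn't lower a ratio, and a voxel with mixed contents may flicker in a way that looks like movement.

Around the midbrain, the mixture is tissue and cisternal fluid. Also, any given error in voxels becomes 2.5 times as many millimetres on the coarser grid. If the faster scan returned more motion, we could easily congratulate ourselves on better sensitivity.

These explanations are untested, so the direction rests on how the method is known to behave: above about 1.8 mm, estimates can be inflated even with matrix and smoothing matched. I'll predict a larger value at 3.0 mm, without naming a factor. I'll repeat each scan and log heart rate, so that I can judge the gap against scan-rescan variability, and check amplitudes against DENSE. If we need a quicker protocol, I'll propose 1.8 mm, and keep one resolution across all the scans that we intend to compare.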